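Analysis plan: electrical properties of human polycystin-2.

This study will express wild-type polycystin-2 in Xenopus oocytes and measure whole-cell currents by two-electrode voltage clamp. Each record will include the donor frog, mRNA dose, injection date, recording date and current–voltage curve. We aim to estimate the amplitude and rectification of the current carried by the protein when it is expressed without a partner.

The primary comparison will be between oocytes given 90 ng of mRNA and water-injected oocytes from the same frog, both recorded seven days after injection. A conventional three-day endpoint would invite a false negative, because this dose yields no detectable current even through day 5. Earlier recordings will not be pooled with the primary data.

Day 7 is one laboratory's working choice, so our first batch will cover 30, 60, 90 and 120 ng on days 5 and 7. We will then fix a condition that clearly exceeds background while preserving cell health.

Current will be read at the end of 400 ms steps from −100 to +100 mV, in 20 mV increments from a −50 mV holding potential. The bath will be buffered 100 mM NaCl with no calcium added. Because aging cells can leak, we will attribute current to polycystin-2 only if dominant-negative D643K suppresses it at a 1:1 mRNA ratio and leaves background unchanged alone.

Gain-of-function F604P will not replace wild type, since its response to polycystin-1 can be reversed.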